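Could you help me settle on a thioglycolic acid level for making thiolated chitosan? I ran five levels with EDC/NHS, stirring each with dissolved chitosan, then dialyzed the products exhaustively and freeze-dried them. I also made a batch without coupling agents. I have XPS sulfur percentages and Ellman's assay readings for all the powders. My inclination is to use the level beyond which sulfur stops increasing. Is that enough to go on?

Yes, go ahead. Sulfur can mislead when coupling is done on an ultrathin chitosan film on gold, where excess thiol seems to dislodge the polymer and attach to the metal. That situation calls for checking thickness and gold signal first. Your reaction took place in solution, so there was no coating to lose.

Subtract the sulfur in the batch made without coupling agents, plot the remainder against reagent level, and pick the lowest level on the plateau. Use your Ellman's readings to confirm that enough of it remains as free thiol.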